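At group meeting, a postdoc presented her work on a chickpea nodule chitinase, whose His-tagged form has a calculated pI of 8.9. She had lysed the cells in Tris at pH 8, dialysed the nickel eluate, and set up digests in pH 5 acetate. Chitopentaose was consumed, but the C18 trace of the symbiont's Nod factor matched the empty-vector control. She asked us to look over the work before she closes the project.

Repeat the digest at pH 7 with fresh enzyme that has been extracted at pH 7.5, then mixed with glycerol and neutralised immediately on elution. Her present conditions can mask Nod factor cleavage while sparing chitopentaose digestion, so that control settles little.

She should lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, raising imidazole to 20 mM for washing and 600 mM for elution, all at pH 7.5. The eluate gets its own volume of glycerol, plus 500 mM sodium acetate, pH 4.0, to reach neutrality. She can find that amount beforehand on blank buffer.

Without dialysing, she should dilute the enzyme to 0.25 µg/mL in 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO, 10 µg/mL BSA and 60 µM Nod factor. After 12 hours at 37 °C, she can extract with butanol, rerun the column against her control, and identify new peaks by mass spectrometry.

Success is uncertain, since the recipe has just one enzyme behind it. Failing that, she should try other pH values, more enzyme with matched imidazole controls, and different Nod factors.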